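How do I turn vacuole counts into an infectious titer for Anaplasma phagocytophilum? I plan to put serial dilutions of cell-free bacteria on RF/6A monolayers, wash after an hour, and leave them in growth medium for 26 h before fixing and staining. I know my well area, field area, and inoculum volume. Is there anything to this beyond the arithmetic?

Counting that plate would understate your titer, perhaps fourfold, though that is no correction factor. Vacuoles begin shedding progeny around 18 h, so the originals disappear and secondary ones arise. Prevent this by adding chloramphenicol to 105 µM at 16 h and leaving it until you fix at 24 to 26 h. Then infectious units/ml equals mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ milliliters inoculated. These times reflect a single strain. For another, find when hourly supernatants first infect fresh cells, and treat two hours earlier.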